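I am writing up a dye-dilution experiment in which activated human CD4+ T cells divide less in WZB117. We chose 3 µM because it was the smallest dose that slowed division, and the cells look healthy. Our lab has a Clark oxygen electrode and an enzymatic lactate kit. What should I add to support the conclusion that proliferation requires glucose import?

Your dose of 3 µM stands out, because it may impair respiration while leaving much of glycolysis running. In these cells WZB117 can reduce oxygen use from 1 µM, whereas stopping glycolysis takes roughly 100 µM. Not every lab finds this, so put your electrode to work.

Suspend cells in glucose-free medium with glutamine and record the oxygen slope. In separate runs, add vehicle or doses spanning 1 to 100 µM, then record again after 25 minutes. Divide each after/before ratio by the vehicle's. This is the decisive number, since blocked import cannot explain a decline when glucose is absent.

Next add 1 g/L glucose and take timed lactate samples. Glycolytic inhibition is one minus the treated production rate over the vehicle rate.

A usable dose must suppress lactate strongly while oxygen use and survival match vehicle across donors, including in your culture medium over the full proliferation period. Probably none will. If so, report the drug as affecting both pathways, and repeat the dye dilution with glucose removed and restored.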